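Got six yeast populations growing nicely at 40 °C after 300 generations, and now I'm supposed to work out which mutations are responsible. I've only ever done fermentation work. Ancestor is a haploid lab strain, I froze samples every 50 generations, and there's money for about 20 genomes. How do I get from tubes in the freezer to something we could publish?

Sequence the endpoints, look for genes hit in several populations, then rebuild those mutations in the ancestor. The reconstruction is what makes it publishable.

First, streak out each population and compare three or four clones with the ancestor at 30 and 40 °C. Check ploidy by flow cytometry, since evolving haploids often become diploid.

I'd spend 13 genomes on your frozen ancestor and two tolerant clones per population, using 150 bp paired-end Illumina reads at about 50-fold coverage. Ask the facility to call mutations and copy number changes against the ancestor, because extra chromosomes are common under heat stress. Sequencing whole populations at 100-fold or more is better if you want allele frequencies.

Pick three to five candidates, introduce each exact mutation into the ancestor with CRISPR, and revert it in the evolved clone. Do this even for early stops, frameshifts and lost start codons. Deleting the gene often mimics these but can have the opposite effect, so use a deletion only for comparison. Test three independent transformants alongside the ancestor and evolved clone at both temperatures in your evolution medium, using growth curves or competitions. A yeast genetics collaborator could save you months here.

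If nothing recurs, cross a haploid evolved clone to an ancestor of opposite mating type and spend the remaining genomes on pools of tolerant and sensitive progeny.

Finally, use PCR and Sanger sequencing on your frozen samples to see whether each mutation spread as growth improved. Allow roughly a year.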